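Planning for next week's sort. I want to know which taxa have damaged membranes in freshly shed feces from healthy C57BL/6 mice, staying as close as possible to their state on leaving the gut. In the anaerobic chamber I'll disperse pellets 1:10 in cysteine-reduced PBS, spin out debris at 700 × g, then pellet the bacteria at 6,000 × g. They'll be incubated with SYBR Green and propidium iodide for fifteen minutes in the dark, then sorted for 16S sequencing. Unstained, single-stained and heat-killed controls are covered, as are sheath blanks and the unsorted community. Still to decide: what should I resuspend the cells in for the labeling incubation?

Whatever I use has to let those fifteen minutes pass without either damaging membranes or helping cells repair them. The tempting way to stay close to the gut is to filter the supernatant from the 6,000 × g spin and put the cells back in it. But that is already a tenfold dilution in PBS, so it hardly recreates the lumen. It also carries free DNA and fluorescent dietary material, which would compete for dye and raise the background differently for each mouse. Pelleting gets rid of much of that, and I'd be adding it straight back.

Would an anaerobic growth medium be kinder? Over so short an incubation, starvation is unlikely to open membranes to propidium iodide. Nutrients, on the other hand, could let the quickest taxa start repairing or growing, which would bias precisely the comparison I'm making. Rich media bring their own fluorescence as well.

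Then there's the ionic environment. PBS doesn't match colonic fluid exactly, and it lacks the magnesium and calcium that stabilize Gram-negative outer membranes. Still, it is roughly isotonic, I'm adding no EDTA, and propidium has to cross the cytoplasmic membrane to stain. More to the point, the cells will already have been dispersed and spun in PBS. Switching afterwards couldn't undo that exposure and would impose a second transition.

Oxygen is the consideration that really narrows the choice. Much of this community is strictly anaerobic, and ordinary aerated buffer could injure sensitive taxa while the dye is present, making them look as though they left the mouse damaged. Keeping the cysteine and staying in the chamber deals with that, and cysteine at the usual concentration shouldn't trouble either stain.

So I'll resuspend in the same cysteine-reduced, chamber-equilibrated PBS that I use for dispersal, and label in there. I'm fairly sure this is the least disturbing practical option, and I see no need for a buffer comparison. The tubes will stay sealed until each goes on the sorter.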